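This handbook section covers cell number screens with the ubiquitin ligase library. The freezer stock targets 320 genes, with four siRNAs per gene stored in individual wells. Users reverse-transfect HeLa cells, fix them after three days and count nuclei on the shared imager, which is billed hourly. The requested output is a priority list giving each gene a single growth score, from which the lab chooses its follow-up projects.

A single score per gene means nobody needs the individual siRNA readings. Plating them separately takes 1,280 wells per replicate, when 320 mixed wells can rank genes just as reproducibly.

1. **Combine each gene's four siRNAs at a final 5 nM each.** The total remains 20 nM, and dilution probably softens each sequence's off-target effects.
2. **Pilot both layouts on some genes, equally replicated.** Experience varies between laboratories. Correlate each layout with averaged siRNAs from a second manufacturer, bootstrap over genes, and choose singles only for a clear advantage.
3. **Perform two independent runs.** The second reveals technical failures. Further runs cannot remove sequence bias, which is the largest error.
4. **Standardize within plates to remove plate shifts.** Use y = log2(count + 1) and z = (y − median)/(1.4826 × median absolute deviation) across library wells, provided most genes are inactive.
5. **Order genes by mean z.** Averaging reduces well noise.
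6. **Devote leftover capacity to different sequences, strongest candidates first.** Plate these individually, because a misleading pool can score in both runs and confirmation requires independent siRNAs to agree.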